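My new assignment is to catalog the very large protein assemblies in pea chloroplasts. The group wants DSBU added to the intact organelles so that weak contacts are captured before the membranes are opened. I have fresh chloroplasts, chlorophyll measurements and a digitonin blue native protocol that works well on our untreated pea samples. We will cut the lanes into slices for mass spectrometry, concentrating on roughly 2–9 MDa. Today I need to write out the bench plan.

The detail that matters is that DSBU goes in before the detergent. That can make extraction the limiting step, however well digitonin works on untreated samples. Cross-linked chloroplasts tend to resist it, and dodecyl maltoside frees mostly smaller material. I will plan around SDS and let the cross-links do the job of preserving contacts.

1. I will dilute the chloroplasts to 0.3 µg chlorophyll per µL and treat them with 1 mM DSBU, at 10% final DMSO, for two hours at room temperature. A control will receive DMSO alone.
2. To reach 1% SDS, I will add one volume of 2% (w/v) SDS in 50 mM imidazole (pH 7.0), 50 mM NaCl, 2 mM aminocaproic acid and 1 mM EDTA.
3. Both samples will stand for 20 minutes at room temperature before a two-minute spin at 20,000 × g.
4. I will load supernatant equivalent to 20 µg chlorophyll on a large-pore gradient gel without Coomassie, since SDS provides the charge.
5. The cathode buffer will contain 0.1% SDS in place of dye. The voltage will rise from 0 to 100 V over 45 minutes, then to 460 V over 18 hours.

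Support for this approach is limited and comes from Arabidopsis, so I must check it in pea against digitonin, dodecyl maltoside and Triton X-100 on a separate native gel. I will compare summed iBAQ intensity and cross-link counts per slice in our range, because a faint SDS lane can still give good MS signal. If tuning is needed, I will vary DSBU from 0.5 to 5 mM at fixed detergent concentration.

The high-mass signal should depend on DSBU, and known subunits should cluster. My catalog will list apparent masses and flag new interactions supported by interprotein links, without ruling out those that lack links or claiming native structure or activity.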